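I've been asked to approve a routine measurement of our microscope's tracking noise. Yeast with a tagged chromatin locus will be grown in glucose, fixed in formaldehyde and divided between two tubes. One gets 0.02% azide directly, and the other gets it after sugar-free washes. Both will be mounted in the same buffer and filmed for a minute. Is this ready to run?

The tubes have different histories before the same additive. That often matters, because cells adjust to their surroundings and take time to adjust back. In growing yeast, delivery is a real variable: direct azide slows chromatin by roughly 80%, but azide after washing by only about 35%, probably because the cytosol acidifies less. That could make one sample look steadier.

But such a response needs living cells, with metabolism and a regulated internal pH. Mine will be fixed before the tubes part ways, so neither can respond, and azide is just a preservative.

I'll approve it as written, film both tubes, and estimate noise from the spots' apparent displacements.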